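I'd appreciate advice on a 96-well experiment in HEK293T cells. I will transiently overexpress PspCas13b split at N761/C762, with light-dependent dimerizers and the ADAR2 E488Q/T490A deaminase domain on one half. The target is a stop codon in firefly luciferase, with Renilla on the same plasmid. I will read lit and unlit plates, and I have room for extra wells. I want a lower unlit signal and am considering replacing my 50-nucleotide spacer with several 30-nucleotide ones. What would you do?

Wait on the spacers. Shorter ones can edit less well and aren't known to reduce leak. More importantly, your overexpressed deaminase restores some reporter signal without a guide or Cas13, which no spacer can fix.

Use the extra wells for the reporter alone and the reporter plus the deaminase-bearing half without a guide. Also run that half and the complete editor with targeting and non-targeting guides, lit and unlit. Keep deaminase expression comparable, divide firefly by Renilla, and confirm editing by sequencing RT-PCR products. Calculate induction against the unlit complete editor.

If the leak needs your targeting guide and persists with the single half, work on the guide. If it disappears without the other half, that points to reassembly, so try N351/C350, which gives less background than your split.

If the unguided half reproduces most of the unlit signal, compare deaminase variants on both plates first. Quieter variants also give less induced signal, so the ratio may not improve. Keep one only if its lit signal meets your needs.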